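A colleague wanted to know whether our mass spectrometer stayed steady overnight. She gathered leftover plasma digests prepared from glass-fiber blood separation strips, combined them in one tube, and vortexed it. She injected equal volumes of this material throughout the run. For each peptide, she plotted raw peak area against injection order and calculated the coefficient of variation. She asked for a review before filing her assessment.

These readings arise from repeated sampling of one mixed liquid, so every injection starts with the same composition. Cutting position matters when separate strip pieces are compared, since plasma bordering the red cells can release almost twofold more protein per area. Pooling has removed any such differences between her injections.

Her analysis is appropriate. She should keep calculating 100 × standard deviation / mean for each peptide, compare that with our limits, and inspect the plots for trends. Recutting is unnecessary, and normalizing to summed protein signal could hide the very drift she wants to detect.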